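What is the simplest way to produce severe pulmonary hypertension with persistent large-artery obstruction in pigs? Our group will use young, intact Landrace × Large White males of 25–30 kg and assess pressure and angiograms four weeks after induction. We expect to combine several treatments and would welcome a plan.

Combining treatments adds needless procedures. Long silk suture by itself keeps these pigs' large arteries blocked and brings mean pulmonary pressure to about 50 mmHg at your assessment.

Hold three weekly sessions, working left, right, left and protecting the right cranial lobe. Each time, flush in around 15–30 strands of size 0 silk, 15 cm long, one after another. Quit when mean pressure crosses that week's limit (40, 45, then 50 mmHg), or earlier on complete occlusion, dropping cardiac output or a systemic mean under 60 mmHg. Order enough pigs to cover losing roughly one in four.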